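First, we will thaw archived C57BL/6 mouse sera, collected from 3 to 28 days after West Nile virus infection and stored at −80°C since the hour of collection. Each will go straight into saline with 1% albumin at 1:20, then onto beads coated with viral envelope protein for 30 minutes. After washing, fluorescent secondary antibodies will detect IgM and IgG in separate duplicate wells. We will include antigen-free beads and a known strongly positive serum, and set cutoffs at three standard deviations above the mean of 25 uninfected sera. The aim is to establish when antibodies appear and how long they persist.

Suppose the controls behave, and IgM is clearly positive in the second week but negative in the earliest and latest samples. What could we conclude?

Fluorescence on a bead shows how much secondary antibody reached IgM bound to envelope protein. For a negative to mean that IgM is absent, any IgM present must have been able both to bind and to remain accessible.

Decay in storage seems an unlikely explanation, since antibodies keep well at −80°C. But prompt freezing also preserves complement, and these sera go onto the beads without heat inactivation or a chelator. Antigen-bound IgM is an excellent target for C1q, and subsequent deposition of C4 and C3 fragments can obstruct the secondary antibody. Some labs find such signal loss in unheated serum, while others do not. Mouse complement is labile, and dilution in saline lowers the calcium and magnesium it needs, but at only 1:20 I cannot assume it is inactive. Partial masking could leave the second-week peak clearly positive while pushing weaker signals on either side below the cutoff.

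Would the controls reveal that? Antigen-free beads and uninfected sera measure background, and neither has specific antibody to mask. A strongly positive serum can lose much of its signal and still pass. All could behave while weak positives disappear.

Late samples have a further difficulty. By then, abundant high-affinity IgG can compete with IgM for envelope protein. Detecting the two classes in separate wells does not prevent this, because both are present in each well. That would not explain the earliest negatives, which might simply precede the response. Indeed, a rise and fall is what I expect of IgM, which makes an artificially narrow window easy to accept.

I would conclude confidently that envelope-binding IgM is present in the second week, but not that it is absent earlier or gone by day 28. Masking is a real risk, though I am unsure of its size. Before assigning dates, I would retest early, peak and late sera with and without heating at 56°C for 30 minutes, including uninfected sera to reset the cutoffs, and also retest late sera after IgG depletion. Until then, those negatives mean only that IgM was undetected under these conditions.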